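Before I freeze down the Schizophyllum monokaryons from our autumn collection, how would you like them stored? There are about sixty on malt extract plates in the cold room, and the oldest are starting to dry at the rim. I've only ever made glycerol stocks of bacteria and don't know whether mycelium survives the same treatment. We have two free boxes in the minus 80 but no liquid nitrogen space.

Please store them as agar plugs in glycerol at minus 80. Schizophyllum mycelium generally survives this well, and the main differences from bacteria are that you freeze pieces of young colony and cool them slowly. Two vials per strain will fit in your two boxes, assuming 81 or 100 places each, with one complete set per box.

Subculture onto fresh malt extract agar first, starting with the drying plates, and grow at 25 to 30 degrees for about five to seven days. Dry rims are no great worry, as this fungus tolerates drying well. Check each isolate under the microscope for contamination and for clamp connections, which would mean it is a dikaryon. Keep any fruiting plates closed and separate, since the spores can mate with your other cultures and shouldn't be inhaled.

In the safety cabinet, cut five or six plugs about 5 mm across from the growing edge and put them in a 2 ml cryovial with 1 ml of sterile 15 percent glycerol, making sure they are covered. Sterile drinking straws make quick punches. Leave the vials for about an hour so the glycerol soaks in, then freeze overnight in a Mr Frosty or a closed polystyrene box before moving them to their places. Batches of fifteen to twenty strains are manageable. Label with strain and date, and record the collection details and box positions in a spreadsheet.

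After a week or two, test recovery from a spare vial of five or six strains. Thaw quickly in a 30 to 37 degree bath, just until the ice goes, drain the plugs and plate them on malt extract agar. Allow up to two weeks, and keep the original plates sealed until you have seen growth.

As insurance against freezer failure, also keep a screw-cap malt extract slant of each at 4 degrees, transferred about yearly. That covers any isolate that freezes poorly, too.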